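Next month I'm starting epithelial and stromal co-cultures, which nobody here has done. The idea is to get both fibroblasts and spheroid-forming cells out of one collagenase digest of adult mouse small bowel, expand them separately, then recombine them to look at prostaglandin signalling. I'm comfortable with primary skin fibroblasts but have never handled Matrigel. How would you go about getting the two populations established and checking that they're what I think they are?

I'd split the digest between plastic and Matrigel and let the media select. Open and wash the bowel, loosen villi and most crypts in cold 5 mM EDTA for 20 to 30 minutes, and shake. Keep those crypts as a control and backup. Mince the remainder and digest in about 1 mg/mL each of collagenase and dispase, with DNase, for 30 to 45 minutes at 37°C, then wash.

Plate half in DMEM with 10% serum and antibiotics, as for skin. Let the rest attach on top of growth factor reduced Matrigel, since embedding this digest directly often yields no spheroids. Thaw the gel overnight on ice, keep it cold, and practise pipetting first. Set 150 to 200 µL per well (24-well plate) and add cells in liquid EGF, Noggin and R-spondin medium (ENR). After an hour at 37°C, remove the liquid and cover with 100 to 150 µL gel. Once set, add ENR with 10 µM Y-27632, switching to basal Advanced DMEM/F12 after 48 hours. Expect cysts within a week, and pick them into ordinary 30 µL domes to escape the fibroblasts.

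By passage three, spheroids should express EpCAM and E-cadherin and grow without stroma or growth factors. They can express some mesenchymal genes. Fibroblasts should express PDGFRα and vimentin but lack EpCAM, CD45 and CD31. Use them by passage five.

Recombine in serum-free basal medium, using ENR for crypt controls. Avoid added Wnt, which can mask prostaglandin-induced swelling. Include each population alone, 1 µM PGE2, and COX-2 or EP4 inhibition, and measure PGE2 in the medium by ELISA.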